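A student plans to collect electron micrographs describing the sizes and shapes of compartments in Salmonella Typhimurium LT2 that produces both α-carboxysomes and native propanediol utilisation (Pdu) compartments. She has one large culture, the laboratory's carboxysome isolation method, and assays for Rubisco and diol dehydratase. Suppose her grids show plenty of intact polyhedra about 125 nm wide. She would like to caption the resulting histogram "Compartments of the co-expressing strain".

**1. How do particles come to be in such a histogram, and does her caption follow?**

A particle is measured only if it survives lysis and reaches the fraction placed on the grid, so the histogram describes what the isolation recovers. From these cells, carboxysome isolation gives Rubisco activity without detectable diol dehydratase activity, while Pdu isolation gives the converse. Microscopy offers no warning, because either product contains intact polyhedra averaging around 120–130 nm. Both even contain carboxysome shell proteins. Her caption claims more than one isolation can support.

**2. What should she do before making grids?**

She should halve the culture before lysis and carry out both standard isolations without altering either.

For carboxysomes, she sonicates cells in Tris, EDTA, magnesium and bicarbonate buffer containing 10% CelLytic B, clears the lysate at 12,000 × g and pellets at 47,000 × g. She resuspends the pellet, spins it through 10–50% sucrose at 105,000 × g for 30 minutes and keeps the 40% fraction.

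For Pdu compartments, she lyses cells for 50 minutes at room temperature in Tris, KCl, magnesium and propanediol buffer mixed 2:3 with B-PER II, plus lysozyme and DNase I. She clears at 12,000 × g, pellets at 20,000 × g for 20 minutes, then washes, resuspends and clears once more.

She then tests each product for both enzymes at equal protein, which tells her what activity each set of images will represent.

**3. How should she present the measurements?**

The two samples need not cover every particle in the cell. The enzymes occasionally colocalise, so compartments holding both may exist, although neither isolation detectably recovers them. She should therefore image both samples and report two sets of sizes and shapes, each captioned with its isolation procedure and accompanied by its enzyme activities.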